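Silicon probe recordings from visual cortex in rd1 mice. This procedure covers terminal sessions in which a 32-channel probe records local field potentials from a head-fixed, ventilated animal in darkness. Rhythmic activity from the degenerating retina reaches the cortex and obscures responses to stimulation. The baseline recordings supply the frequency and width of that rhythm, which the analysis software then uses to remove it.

Record these baselines under ketamine/xylazine.

1. Avoid urethane, despite its convenient duration. It slows the retinal rhythm to about 7-8 Hz and narrows it by about 4 Hz, and cortex inherits the altered input.
2. Induce with ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally. Supplement within the hour, before anaesthesia lightens.
3. Expect a retinal rhythm at 10-15 Hz, as in isolated retina, and about 5 Hz wide. Ventilation and paralysis do not slow it.
4. Check the band against a corneal recording and keep it adjustable, because the evidence is limited and excludes awake animals.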